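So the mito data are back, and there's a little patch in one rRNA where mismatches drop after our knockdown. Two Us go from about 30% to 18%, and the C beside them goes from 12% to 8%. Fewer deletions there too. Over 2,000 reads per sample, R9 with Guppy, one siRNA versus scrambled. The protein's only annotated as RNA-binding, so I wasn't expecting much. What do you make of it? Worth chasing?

Yes, it's worth one round of validation. The patch looks like partial loss of a modification, possibly at just one nucleotide, since R9 errors spread over neighboring bases. Pseudouridine is my first guess if the Us are mostly miscalled as C, with a methylated U next. Keep the C as a candidate too, since U is the most error-prone base with R9 and Guppy and may shift most even when its neighbor carries the modification. At that depth the drop is well beyond sampling noise, but one siRNA comparison can't exclude off-target effects or variation between cultures.

First check all three positions against known sites. If this is human, the obvious candidates are pseudouridine 1397 (RPUSD4) and Um1369 (MRM2) in 16S, and m5U429 (TRMT2B) in 12S. Your protein needn't be an enzyme, as it could help one reach its target.

Then examine the other modified sites in both rRNAs. If they hold steady, a specific role is plausible. If several fall, or the 12S to 16S ratio or precursor fraction shifts, suspect a broader processing or assembly defect. Confirm that Guppy settings and background error rates match too.

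Next I'd run three biological replicates with a second siRNA, verify the knockdown, and check that the known enzyme's level hasn't dropped. An unmodified transcript of the region would show how much of the remaining error at each position is baseline, though errors in one patch can't settle which base is modified. If the effect repeats, do an siRNA-resistant rescue, confirm mitochondrial localization, and test the site by primer extension, using CMC for pseudouridine or low dNTPs for ribose methylation. If both are negative, test the C by bisulfite sequencing.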